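A strain contributes its whole genotype to a result, including the parts I'm not thinking about. Today's reading was on rd6 mice, kept for their slow retinal degeneration. A colony can also carry rd10, which routine genotyping misses. Offspring with two copies lose their photoreceptors quickly, and rd6 takes the blame. Any effect measured in a single stock could be misassigned like that.

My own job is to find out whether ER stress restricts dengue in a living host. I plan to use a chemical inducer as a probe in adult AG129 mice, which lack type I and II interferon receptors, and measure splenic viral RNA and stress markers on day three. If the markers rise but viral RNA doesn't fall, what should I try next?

I'd be making a general biological claim from one background, whose defects could be writing the answer. My probe is the intended variable, as rd6 is, and the receptor loss is the accompanying lesion. Mine would probably shrink an effect, leading me to declare ER stress irrelevant. And I can't breed the lesion out, since ordinary mice clear dengue rapidly.

A compound acting through ER stress may still need interferon signaling to inhibit a virus. That's only suggested, but raised stress markers wouldn't exclude it. Before concluding anything, I'll compare vehicle and nontoxic inducer in AG129 and wild-type bone marrow macrophages, measuring the drop in RNA and titer within each. If only wild-type cells respond, I'll call the mouse result inconclusive and block their interferon receptors, which should remove the protection if that pathway is responsible.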